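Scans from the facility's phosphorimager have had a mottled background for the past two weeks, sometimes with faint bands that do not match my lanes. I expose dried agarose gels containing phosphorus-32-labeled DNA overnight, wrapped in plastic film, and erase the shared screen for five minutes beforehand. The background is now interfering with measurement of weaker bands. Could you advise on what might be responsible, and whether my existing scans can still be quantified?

The likeliest cause is a residual image from another user's exposure, given that the bands do not match your lanes. Five minutes may not clear a strong signal, particularly if the eraser's lamps are failing. Radioactive contamination of the screen or cassette comes next. Dirt, moisture damage or a scanner fault could add mottling, but would rarely produce bands.

To distinguish them, erase the screen for 30 minutes and scan it immediately. Then leave it overnight in the empty cassette and scan again.

- If both scans are clean, erasure was probably insufficient. Erase for 20 to 30 minutes just before each exposure, and ask the facility to check the lamps. Ghosts that fade but persist need further erasing.
- If a pattern develops overnight, the screen or cassette is contaminated. Have the facility survey and decontaminate both, since light cannot remove this.
- If mottling appears immediately and survives further erasing, clean the screen with the manufacturer's recommended cleaner and scan a second screen. Mottling on both implicates the scanner, while persistent marks on one suggest it needs replacing.

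Meanwhile, borrow another screen and cassette, and make sure your gels are fully dry, as moisture damages the phosphor.

Many of your existing scans should still be usable. Work from the original files, subtract local background beside each band, and measure several equally sized empty boxes to estimate the noise. Bands around ten times the standard deviation of those boxes can reasonably be quantified, provided they are unsaturated and no ghost overlaps them. Treat weaker bands as qualitative, and exclude any whose value changes appreciably with background placement. Subtracting a later blank scan is unreliable because ghosts fade with each read.

If you kept the dried gels, re-expose them on a clean screen now. Phosphorus-32 has a half-life of 14.3 days, so a two-week-old gel needs only about twice the original exposure, and you may recover the weak bands without repeating any experiments.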